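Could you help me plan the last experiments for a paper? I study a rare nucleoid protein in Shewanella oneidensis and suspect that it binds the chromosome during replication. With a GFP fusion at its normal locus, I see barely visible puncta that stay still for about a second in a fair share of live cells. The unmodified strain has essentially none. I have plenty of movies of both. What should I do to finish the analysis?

Make one more strain first, with GFP replacing your protein's coding sequence under unchanged expression signals. Lone fluorophores can mimic bound protein in perhaps 30% of cells, which an unmodified strain cannot reveal. Experience is mixed and may not carry over to Shewanella, so measure this yourself. Credit binding only for puncta in excess of the GFP-only level across independent cultures. Next, see whether that excess goes away in starved, non-replicating cells. Finally, calibrate against replisome subunits of known stoichiometry, so that a null result means "undetected at this many copies."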